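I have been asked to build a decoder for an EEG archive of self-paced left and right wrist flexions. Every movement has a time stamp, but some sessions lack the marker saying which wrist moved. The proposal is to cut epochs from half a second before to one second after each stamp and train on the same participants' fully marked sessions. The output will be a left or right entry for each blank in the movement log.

Self-paced movements and epochs locked to them make me pause. That combination misleads when someone reads early accuracy as a forecast or as the moment of deciding. A slowly wandering signal can separate ahead of the action merely because the epochs were chosen by how they end.

But what am I delivering? It is a log of movements that are already over. I need to know what distinguishes a finished left flexion from a finished right one, and alignment suits that question. Samples from during and after the movement are legitimate inputs too. I have no use here for a forecasting test or a simulated null.

I will extract voltage and band power over motor cortex, fit a regularized linear classifier for each participant, and validate it by holding out whole marked sessions, since it must work across sessions. Inferred entries will be flagged, with the validation accuracy beside them. I am going ahead with the epochs as proposed.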